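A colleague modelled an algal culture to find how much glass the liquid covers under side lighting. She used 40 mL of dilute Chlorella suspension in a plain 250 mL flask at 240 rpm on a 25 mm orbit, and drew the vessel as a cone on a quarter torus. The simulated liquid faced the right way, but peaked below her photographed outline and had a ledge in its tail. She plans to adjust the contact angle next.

Redraw the wall before touching the wetting settings, which have little influence. A cone on a quarter torus makes a crease, and despite a submillimetre offset, this can cost the crest and tail a centimetre or more and produce a ledge. With corner radius r and cone angle α from vertical, prolong the arc to 90° + α and attach the cone at height r(1 + sin α). Most of the gap should close. The amount is uncertain for any given culture, so check that the ledge sits at the old junction height and disappears on rerunning.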